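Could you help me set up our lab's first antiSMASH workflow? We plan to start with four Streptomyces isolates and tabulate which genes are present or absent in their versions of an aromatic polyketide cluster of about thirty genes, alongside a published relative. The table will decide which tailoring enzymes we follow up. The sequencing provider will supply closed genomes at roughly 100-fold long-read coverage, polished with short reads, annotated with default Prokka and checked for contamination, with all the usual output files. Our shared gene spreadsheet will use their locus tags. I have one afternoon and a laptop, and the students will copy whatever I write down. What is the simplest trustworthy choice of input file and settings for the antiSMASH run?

Should I give antiSMASH the FASTA or the Prokka GenBank file? FASTA would trigger fresh gene calling and lose your spreadsheet's locus tags, so GenBank is the natural choice, provided it cannot mislead the table.

Could a gene disappear before annotation? Closed, polished, contamination-checked genomes largely dispose of contig breaks, sequencing frameshifts and foreign clusters.

Could it disappear during annotation? Yes. Prokka's gene caller, Prodigal, generally handles GC-rich DNA well, but can miss short genes. Default Prokka also discards coding sequences that overlap predicted RNA genes, so a spurious tRNA call could remove a real tailoring enzyme. I don't know that this affects your clusters, but one such loss could misdirect your follow-up.

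Would antiSMASH restore that gene? No. It uses the supplied genes in an annotated record, and enabling gene finding does not fill the gaps. FASTA input would avoid Prokka's filter, but still depend on Prodigal. Searching the DNA directly bypasses both, takes minutes and preserves your tags.

Could an annotated gene still look absent? It could lie beyond the predicted region boundary or be called a hypothetical protein. A whole-genome sequence search covers those cases too, although a distant paralogue must not count as the cluster's copy.

What would I write down for the students? Upload each isolate's Prokka .gbk file to the bacterial antiSMASH web server. Keep relaxed strictness and the default analyses, with KnownClusterBlast on, and record the version. Run the published relative identically and download all results. Fill in the table by protein similarity and gene order, using the Prokka locus tags.

Add one precaution: before entering any absence, search the corresponding protein against that genome's complete nucleotide FASTA with tblastn, including when the gap is in the published relative. Record an intact match in the expected neighbourhood as present, using coordinates if it lacks a tag, and a broken match as possibly disrupted. Write absent only when there is no convincing counterpart.

How sure am I? I expect most or all of the initial calls to hold, and I am confident this fits an afternoon.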